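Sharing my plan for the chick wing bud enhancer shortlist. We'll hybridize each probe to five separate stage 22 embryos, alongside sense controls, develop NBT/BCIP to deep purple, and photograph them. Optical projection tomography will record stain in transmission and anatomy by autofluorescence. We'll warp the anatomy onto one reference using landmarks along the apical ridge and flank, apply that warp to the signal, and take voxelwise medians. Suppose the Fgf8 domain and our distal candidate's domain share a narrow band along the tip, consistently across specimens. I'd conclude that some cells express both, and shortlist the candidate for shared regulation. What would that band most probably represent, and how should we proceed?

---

At stage 22, Fgf8 in the wing bud marks the apical ectodermal ridge, a strip of epithelium only tens of micrometres thick. A distal candidate could be in that ridge, but it could easily be in the mesenchyme immediately beneath. I need to know whether this method can tell those apart.

Sense controls address nonspecific staining, and medians across five embryos suppress occasional bad specimens. Neither removes a consistent spatial error. Mapping separate embryos onto a reference works for domains much broader than the combined optical blur and registration error. Here the band is about as thin as I would expect that error to be, and no embryo has been examined for both transcripts. Two domains that merely touch would overlap along their boundary, and would do so reproducibly.

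The deep purple development makes this worse. The warp treats the anatomy channel as independent of the signal, but dense NBT/BCIP absorbs both the excitation light and the autofluorescence. A heavily stained tip can therefore fade from the anatomical image, exactly where the landmarks go. If I placed the ridge landmarks on that falsely recessed edge, the warp would push a mesenchymal signal outward into the reference ridge. Every embryo stained with that probe would share the bias, so the median would preserve it.

My reading is that the band most probably represents adjacent ectodermal and mesenchymal domains merged by imaging and registration. I can't exclude real ridge expression, but I am confident these maps could not establish it. Before shortlisting for shared regulation, I would detect both transcripts in the same buds by two-color fluorescent hybridization and examine confocal sections with a nuclear stain. The candidate qualifies if its transcripts lie within Fgf8-positive ridge cells. If they stop beneath the ectoderm, it is better pursued as a possible responder to ridge signaling.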